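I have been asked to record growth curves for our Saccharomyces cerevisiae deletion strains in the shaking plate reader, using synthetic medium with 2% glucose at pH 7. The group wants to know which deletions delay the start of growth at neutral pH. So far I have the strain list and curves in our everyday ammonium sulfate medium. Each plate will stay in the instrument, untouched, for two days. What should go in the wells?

Our everyday medium will acidify, but I can't simply buffer it hard. At pH 7, even 35 mM citrate-phosphate causes a long lag, the very thing I'm scoring. Switching wholly to urea can slow growth and raises pH. I'll use ammonium-free nitrogen base with 2.5 g/L each of ammonium sulfate and urea, which preserves growth while their pH effects largely cancel. Then 16.5 mM Na₂HPO₄ and 1.8 mM citric acid should suffice. I'll filter-sterilize, since heat decomposes urea, and check pH in spare wells, expecting a fall of up to half a unit.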